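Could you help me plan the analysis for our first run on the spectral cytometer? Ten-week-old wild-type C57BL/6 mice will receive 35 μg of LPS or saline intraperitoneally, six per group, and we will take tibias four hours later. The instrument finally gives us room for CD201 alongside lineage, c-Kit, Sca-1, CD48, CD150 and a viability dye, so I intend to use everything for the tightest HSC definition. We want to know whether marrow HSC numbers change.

Four hours into this treatment, marrow cells in the conventional HSC gate carry much less CD201, although there are about as many of them as in controls. A spectral instrument will see that just as any other cytometer does. Your tightest definition would therefore show a depletion that need not mean any HSCs were lost. Here is how I would proceed.

1. Harvest both groups on the same schedule, and count live nucleated cells from each tibia.

2. Stain every sample with the whole panel. Prepare single-stain references for unmixing and a fluorescence-minus-one control for CD201, and keep acquisition settings constant.

3. Select live single cells, then define HSCs as Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ in both groups. Leaving CD201 out of this definition is the step that most affects your answer. Do not swap it in for Sca-1 either. Inflammation can induce Sca-1 on progenitors, but the swap may also create an apparent depletion.

4. For each mouse, divide HSC events by live single-cell events and multiply by the tibia's cell count. This is your primary result.

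5. Within that gate, measure the percentage positive for CD201, the CD201⁺ number per tibia and the median CD201 intensity. Plot these beside the total so that readers can see both.

6. Describe the total as a phenotypic count, since this gate has not been shown to be more accurate in a direct comparison. Most likely the same HSCs simply lower their CD201, but departing HSCs could also be replaced in the gate by progenitors that gain Sca-1. Add transplantation if you need a claim about functional numbers.

For this run, build the template around the conventional gate and give CD201 its own figure panel.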